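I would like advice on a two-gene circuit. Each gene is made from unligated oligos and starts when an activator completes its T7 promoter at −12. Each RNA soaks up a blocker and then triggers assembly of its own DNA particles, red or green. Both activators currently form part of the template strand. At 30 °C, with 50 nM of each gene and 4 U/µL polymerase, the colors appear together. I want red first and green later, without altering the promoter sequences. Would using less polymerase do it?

Each color appears once its gene has made enough RNA to neutralize the blocker and activate the particle components. With steady transcription and fast one-to-one binding, the timing is approximately

half-response time = lag + (free blocker + half the target concentration) / RNA production rate.

Less polymerase lowers the rate for both genes, so both colors would arrive late. To slow green alone, move its nick to the other strand. The two placements have the same sequence but differ in speed. A template nick at −12 allows nearly intact performance, while a non-template nick makes the response take about twice as long.

1. Leave red as it is. Its non-template strand should run unbroken through the docking arm, promoter and transcribed region, and its template strand should have its 3′ end at −12.
2. Rebuild green with a continuous template strand that carries the docking arm. Split its non-template strand at −12, so that the activator supplies the upstream part.
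3. Give the genes distinct docking arms that pair stably, and add at least 50 nM of each activator.
4. Test green alone in both layouts, alongside an intact promoter and activator-free controls. Keep the transcript and enzyme batch the same.
5. Titrate DNA up to about 100 nM and polymerase from 1 to 4 U/µL, recording onset delay and half-response time. Overnight images can hide the difference because both reactions may have finished.
6. Combine the genes under conditions where red is well advanced before green starts, and confirm the order in the shared tube.

A slower green switch is the intended outcome and does not by itself mean that annealing failed. The direction of the effect is better established than its size, so use your own timings, and measure again if you change the temperature, junction position, promoter or polymerase.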